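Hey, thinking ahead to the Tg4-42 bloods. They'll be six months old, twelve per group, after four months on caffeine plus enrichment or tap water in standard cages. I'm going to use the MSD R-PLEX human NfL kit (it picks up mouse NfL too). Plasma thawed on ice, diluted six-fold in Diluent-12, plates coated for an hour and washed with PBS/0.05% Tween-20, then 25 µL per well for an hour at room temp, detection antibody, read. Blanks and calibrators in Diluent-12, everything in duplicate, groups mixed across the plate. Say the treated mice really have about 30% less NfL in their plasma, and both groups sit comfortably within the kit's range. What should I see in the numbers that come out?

The first thing I'd consider is that you're reading mouse NfL in plasma against a human calibrator in diluent. Weaker recognition of the mouse protein, or some suppression by plasma, could shift the absolute concentrations. However, a proportional shift affects both groups equally and cancels in their ratio. To hide your effect, recovery would have to be about 40% higher in treated mice, which is implausible with the same strain, sample type and six-fold dilution. A constant background could compress the difference, but it would need to be about a fifth of the control signal just to turn 30% into 25%. That is unlikely with both groups comfortably in range.

The other thought is caffeine, since only one group will carry it. Plasma levels would be roughly tens of micromolar at most, diluted six-fold and then washed away before the read. There's no good reason for that amount to disturb antibody binding or the electrochemiluminescence, and mixing the groups across the plate handles position and timing effects.

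So you should see the treated group at about 0.7 times the control concentration. For illustration, controls at 300 pg/mL would put treated mice near 210 pg/mL, or 50 and 35 pg/mL in the wells before multiplying by six. Use the fitted concentrations, because raw counts include background. Expect overlap between individual mice: if their variation is roughly 30%, twelve per group could easily give an observed reduction of 20–40%. Your protocol should show the difference as it stands, with absolute values understood as relative to the human calibrator.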